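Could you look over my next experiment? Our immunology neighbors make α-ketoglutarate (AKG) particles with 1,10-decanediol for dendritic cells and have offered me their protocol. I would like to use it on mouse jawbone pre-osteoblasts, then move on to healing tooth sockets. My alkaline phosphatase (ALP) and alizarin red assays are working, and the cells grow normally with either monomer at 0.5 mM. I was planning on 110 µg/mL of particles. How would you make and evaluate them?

Borrowing a slow-release recipe that works in immune cells is what nearly everyone would do, but I would switch to 1,8-octanediol. In pre-osteoblasts, decanediol particles tend to drive ALP down, and they boost inflammatory cytokines in stimulated macrophages. Octanediol particles encourage differentiation and scarcely alter those cytokines. That substitution matters more than any later tuning.

Your monomer check does not settle the issue. One diol is freed per AKG, so 110 µg/mL divided by the repeat mass of 284 gives at most 0.39 mM decanediol (use 256 for octanediol). Yet these cells ingest the particles readily and may experience much more internally.

Here is how I would proceed:

1. Combine equal weights of AKG and octanediol with no catalyst. Keep the melt stirring under vacuum at 120 °C for 36 hours. You should get about 11–12 kDa.
2. For a more active second batch, also add as much 6 kDa polyethylene glycol as AKG by weight. Use the 3.65 ppm proton NMR peak to check for roughly 13% incorporation by weight. Too much leaves you with a water-soluble polymer.
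3. Purify the first batch by precipitation from dichloromethane into methanol, and the second from methanol into water.
4. Disperse 50 mg of polymer, dissolved in 1 mL of dichloromethane, in 10 mL of 2% polyvinyl alcohol. A homogenizer gives about 1 µm. Two minutes with a probe sonicator gives around a tenth of that and usually better activity. Remove the solvent and wash.
5. In 24-well plates, bracket 60 µg per well for the larger size and 20–30 µg for the smaller.
6. Advance only particles that outperform untreated, diol-only and size-matched PLGA wells in both your assays. Run macrophages with and without lipopolysaccharide too.

The evidence is narrow, so keep a decanediol arm to confirm the ranking in your cells, and measure AKG release. Do not count on an anti-inflammatory effect. For the sockets, include a group with BMP2 or transplanted cells, because repair by particles alone is not established.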